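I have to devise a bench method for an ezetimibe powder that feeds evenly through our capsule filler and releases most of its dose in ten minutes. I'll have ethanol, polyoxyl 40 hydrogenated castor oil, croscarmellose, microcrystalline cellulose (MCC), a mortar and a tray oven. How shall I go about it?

Two of these powders have separate jobs, one carrying the drug and one helping flow. If I wet both, that division may not survive, because dissolved material is left on whichever surfaces are there as the liquid goes. The resulting granules may release faster or slower than a simple mixture.

MCC is my flow powder, and with ezetimibe the risk is slower release, perhaps from matrix-like aggregates. I could meet the feeding target and miss the release target while solubility and crystallinity both looked excellent. Other labs' experience is mixed, so I can't assume the outcome.

I'll keep the MCC out until the end, which may double the ten-minute figure. One part drug and 0.5 parts surfactant go into minimal ethanol, then onto 2.5 parts croscarmellose. I'll dry that at 40 °C for a day, sieve to 0.3–0.85 mm, and add dry MCC until Carr's index is about 20% or less, probably ten parts. To verify the choice, I'll measure dissolution alongside a dry blend and a batch of matching composition and sieve cut that has been dried with its MCC.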